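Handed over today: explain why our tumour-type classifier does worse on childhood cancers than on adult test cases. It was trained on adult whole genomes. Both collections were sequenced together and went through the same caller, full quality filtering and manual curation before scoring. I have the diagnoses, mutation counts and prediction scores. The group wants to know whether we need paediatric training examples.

Unfiltered mutation calls can carry one false substitution that recurs in a particular context and accounts for most of a classifier's lost accuracy. If I were feeding raw output from another pipeline into this model, I would remove that candidate alone and see how much of the filtering benefit returned.

These children's calls, though, received the same processing and curation as the adults' calls. Failed calls never reached the model, so they cannot explain its errors. An ordinary assessment of population differences is what I need.

I'll first check which childhood diagnoses exist among the model's labels, since it cannot predict a type it never learned. For shared types, I'll tabulate recall with confidence intervals and read the confusion matrix. Childhood tumours usually carry fewer mutations, so I'll also compare children and adults at similar mutation counts. If missing diagnoses or age-related patterns explain the errors, I'll recommend adding paediatric examples and testing on children kept out of training.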